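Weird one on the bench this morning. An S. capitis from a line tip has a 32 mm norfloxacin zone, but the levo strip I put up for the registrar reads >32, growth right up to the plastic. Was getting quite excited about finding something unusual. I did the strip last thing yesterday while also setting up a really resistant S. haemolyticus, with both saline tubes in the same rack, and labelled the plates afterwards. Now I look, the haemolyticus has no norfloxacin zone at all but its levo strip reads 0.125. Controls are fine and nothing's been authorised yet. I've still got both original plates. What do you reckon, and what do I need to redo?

You almost certainly swapped the saline tubes or the plate labels when setting up the strips. Exchange the levo results and both make sense: 0.125 mg/L fits the capitis with its 32 mm norfloxacin zone, and >32 fits the haemolyticus. Controls wouldn't catch that.

The quickest check is to MALDI the growth from both strip plates. If the "capitis" plate gives haemolyticus and vice versa, you have your answer this morning. I'd still repeat both rather than relabel them:

- Check both original plates for purity and confirm the identifications, subculturing first if they are mixed or old.
- Make fresh 0.5 McFarland suspensions, handling one isolate at a time and labelling tubes and plates before inoculating.
- Set up the levo strip, norfloxacin disc and a purity plate from each suspension, and read after 16 to 20 hours at 35°C.
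- Repeat anything else set up from yesterday's two tubes.

Hold both reports, record the suspected mix-up, and tell the registrar the MIC will be ready tomorrow, withdrawing any result you gave verbally. Under EUCAST, 0.125 would be reported as I (susceptible, increased exposure) for levofloxacin.

If the mismatch survives a repeat from pure, identified cultures, send the isolate for broth microdilution, but I expect it will disappear.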